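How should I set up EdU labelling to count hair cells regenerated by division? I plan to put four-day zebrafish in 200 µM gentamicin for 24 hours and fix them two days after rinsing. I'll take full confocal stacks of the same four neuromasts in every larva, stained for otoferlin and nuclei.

Best answer: People usually worry about mistaking labelled support cells for hair cells, but your marker and stacks handle that.

I'd look at how long the treatment lasts. A reaction can rise and fall before anyone begins measuring the aftermath. Aquarium water does this under low antibiotic doses: its bacteria shift, then resemble controls soon after dosing ends, possibly through water exchange.

Your passing event is DNA replication, which probably gets going as hair cells die and peaks while the larvae are still in gentamicin. You could end up reporting no proliferative response in fish that regenerate well.

The evidence is limited, but starting EdU at washout can lose the whole increase, so mix 500 µM EdU into the gentamicin for the full 24 hours. Give siblings only EdU. Then rinse, chase for 48 hours in plain medium, and verify that treated fish have more double-positive cells.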